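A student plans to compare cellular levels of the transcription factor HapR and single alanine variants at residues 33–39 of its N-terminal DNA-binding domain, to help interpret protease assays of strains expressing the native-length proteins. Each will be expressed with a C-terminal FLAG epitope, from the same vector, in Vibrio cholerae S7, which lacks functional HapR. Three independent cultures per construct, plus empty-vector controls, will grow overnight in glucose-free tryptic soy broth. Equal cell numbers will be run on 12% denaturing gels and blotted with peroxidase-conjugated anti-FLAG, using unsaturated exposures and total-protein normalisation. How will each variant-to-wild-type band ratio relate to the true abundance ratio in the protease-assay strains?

My first question is whether the tagged proteins are fair stand-ins for the untagged ones. FLAG could affect HapR activity, since the C-terminal region mediates dimerisation. But the blot measures abundance, and activity is being measured separately with native-length proteins. Any tag effect shared by wild type and variant cancels in the ratio. To mislead, the tag would have to change their turnover or synthesis differently, for instance by selectively rescuing an unstable variant. That is possible, but a short tag at the opposite end from these substitutions is unlikely to do much of it.

I also wonder about feedback, because HapR can repress its own promoter. If the constructs include that promoter, a variant that binds DNA poorly could accumulate to higher levels. However, the same would happen in untagged strains with the same expression arrangement, so it would be a real abundance difference. The tag would have to impair repression substantially to distort it.

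Detection itself should be even-handed. Every construct carries the same epitope, the proteins are denatured, and one alanine substitution should barely affect transfer.

I therefore expect each normalised band ratio to approximate the true variant-to-wild-type abundance ratio, provided the protease-assay strains share the vector, host and growth conditions. A ratio near one with lost protease activity would point to impaired HapR function, while a much weaker band would mean that low abundance could explain some or all of the loss.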